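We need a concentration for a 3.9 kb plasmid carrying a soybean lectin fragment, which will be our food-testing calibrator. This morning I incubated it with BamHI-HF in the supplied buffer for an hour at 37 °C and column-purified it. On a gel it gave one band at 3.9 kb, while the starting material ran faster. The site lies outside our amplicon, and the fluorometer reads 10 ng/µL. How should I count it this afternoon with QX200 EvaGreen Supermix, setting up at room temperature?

You can use the ordinary workflow. Setup temperature matters when an enzyme is expected to cut inside the supermix, where BamHI-HF may do very little without warming. Your plasmid was cut beforehand, and the gel shows that it is linear. It needs no more enzyme, incubation or digestion testing.

1. Estimate the starting concentration. At about 650 g/mol per base pair, 10 ng/µL of a 3.9 kb plasmid is roughly 2.4 billion copies/µL.
2. Make three successive hundredfold dilutions in low-binding tubes, mixing each thoroughly, to reach about 2,400 copies/µL. Prepare three independent series so that your uncertainty includes pipetting.
3. Assemble each 22 µL reaction with 11 µL of 2× supermix, primers at your validated concentration, 5 µL of the final dilution and water. Include wells without template.
4. Load 20 µL of each reaction and 70 µL of EvaGreen droplet generation oil into the appropriate cartridge wells, and generate droplets. Transfer them gently to a PCR plate and heat-seal it.
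5. Run the supermix's standard cycling program with your assay's annealing temperature, and read the plate.
6. Keep wells with at least 10,000 accepted droplets. Set the threshold between the negative and positive clusters, and confirm that the blanks show only their usual background.
7. Obtain copies per microlitre of reaction as −ln(fraction of negative droplets) divided by the droplet volume, about 0.00085 µL. The software performs this calculation for you.
8. Multiply by 22/5 and then by one million to recover the stock concentration. Report the mean and standard deviation across the three series.

The fluorometric estimate gives you a rough check against a dilution mistake. Keep the calibrator as a concentrated stock, and prepare working dilutions when you need them.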